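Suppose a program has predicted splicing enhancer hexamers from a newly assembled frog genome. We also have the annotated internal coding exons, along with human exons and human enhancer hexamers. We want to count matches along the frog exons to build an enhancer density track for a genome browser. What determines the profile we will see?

Enhancers concentrate near junctions and overlap codons. Amino acids encoded by enhancers should therefore become rarer with distance. Fit frequency = a + b × distance for each amino acid, and score its codons in the hexamers as z = (observed − expected) / standard deviation, against random sets matching genomic codon usage. It follows that z and b should rank-correlate negatively.

Prediction can also capture artefacts, so even a native list may invert the profile. Before scanning, look for a positive correlation and C-rich, A-poor composition. If both appear and frog slopes match human slopes, test the human list instead. Passing does not prove function.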